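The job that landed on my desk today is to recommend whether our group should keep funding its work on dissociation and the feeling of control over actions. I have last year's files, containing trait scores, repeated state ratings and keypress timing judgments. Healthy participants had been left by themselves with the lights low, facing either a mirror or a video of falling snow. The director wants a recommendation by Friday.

The natural first move is to compare timing between groups and close the project if they look alike. But that assumes the snow left people as it found them. Solitary, passive watching in low light tends to increase depersonalization/derealization unless trait dissociation is low. Both groups may have lost some agency, and I could end up cancelling work on a real effect.

Before touching the timing data, I will model state ratings by condition, time and trait, allowing for repeated measures, and estimate the snow group's own change at low, middle and high trait values. If their detachment rose, a small timing gap cannot justify stopping.

In that case I will recommend one further experiment, with controls reading a neutral factual article in identical surroundings for the same period, followed at once by a short agency task. I expect reading to increase absorption, so I will track detachment separately to see that it stays level. My memo should also admit that evidence for both the reading control and the timing effect is still thin.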